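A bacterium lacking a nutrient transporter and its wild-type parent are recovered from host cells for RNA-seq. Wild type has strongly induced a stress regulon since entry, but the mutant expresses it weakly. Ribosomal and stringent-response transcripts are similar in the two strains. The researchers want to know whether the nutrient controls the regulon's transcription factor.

**1. Do the matching transcripts show that the mutant is active?**

No. RNA-seq reports each transcript's share of the pool, and those shares can look ordinary when synthesis has nearly stopped. A mutant unable to induce anything would appear deficient mainly in the genes wild type had turned on.

**2. Which experiment should come first?**

Equip both strains with a fluorescent reporter driven by an unrelated inducer, and validate it in culture. Induce inside the host shortly after entry and, in a separate group, at the sequencing time. Set the positive threshold from vehicle controls, count all bacteria with an independent label, and calculate positive cells over total cells per replicate. Measure viable counts alongside. Constitutive fluorescence will not do, since old protein lingers.

**3. How should the outcome be read?**

Compare with wild type at the same time, which must itself respond. A viable mutant that responds early but not late has become quiescent, so the low regulon is no evidence of specific control. A retained late response makes the transcription factor worth investigating.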